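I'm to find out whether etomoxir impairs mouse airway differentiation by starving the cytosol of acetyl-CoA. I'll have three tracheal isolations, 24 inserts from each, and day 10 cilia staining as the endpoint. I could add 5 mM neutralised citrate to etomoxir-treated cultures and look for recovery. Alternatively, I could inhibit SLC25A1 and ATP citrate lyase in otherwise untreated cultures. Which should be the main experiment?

The first option asks a surplus of something to imitate its normal supply. A surplus can be inhibitory in its own right, and then a negative answer can't distinguish a wrong idea from a harmful remedy.

Citrate at that concentration, like acetate, can shut down airway differentiation, maybe through feedback on fatty acid oxidation. I'd be biased against shortage even with acetyl-CoA demonstrably restored. Since labs don't all get the same results, I'll give a few inserts citrate alone and check day 5 markers before considering rescue or metabolite assays.

Most inserts go to the second option. From airlift, I'll use 2 mM benzenetricarboxylate for the carrier and, separately, 60 µM SB204990 for the lyase, both unvalidated starting doses. Poor ciliation in healthy cells would be consistent with shortage. But these drugs can spare mouse cilia, although other ways of blocking the route reduce human ones, and ACSS2 can compensate using acetate. If staining looks normal, I'll withhold judgement until I've confirmed depletion by histone acetylation and tried knockdown or BMS-303141.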